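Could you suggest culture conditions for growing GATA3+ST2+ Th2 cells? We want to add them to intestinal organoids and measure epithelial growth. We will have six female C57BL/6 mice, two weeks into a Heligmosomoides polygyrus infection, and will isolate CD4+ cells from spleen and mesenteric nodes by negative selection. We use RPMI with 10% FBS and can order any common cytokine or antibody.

Start from what your cells will have been through before they reach the dish. Most differentiation recipes are written for inexperienced cells, so they supply the signal that starts the process. Cells that received it in the animal may be waiting for a different cue, and repeating the first one need not move them on.

Here the infection does the priming, and the missing cue is the tissue cytokine IL-33. A standard Th2 recipe would give your organoids GATA3+ cells with almost no ST2 or amphiregulin. Adding IL-33 to it helps only slightly, because anti-CD3/CD28 lowers both the frequency and the number of ST2+ cells. Nobody knows why.

So use uncoated 12-well plates and no T cell receptor stimulus. Seed 1.2 mL of total CD4+ cells at 0.5 million/mL with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, and culture for five days. You need neither IL-4 nor anti-IFN-γ. Expect about half of the IL-4-expressing cells to carry ST2. For a larger harvest, add IL-25 and TSLP together at 25 ng/mL each, since neither helps alone.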